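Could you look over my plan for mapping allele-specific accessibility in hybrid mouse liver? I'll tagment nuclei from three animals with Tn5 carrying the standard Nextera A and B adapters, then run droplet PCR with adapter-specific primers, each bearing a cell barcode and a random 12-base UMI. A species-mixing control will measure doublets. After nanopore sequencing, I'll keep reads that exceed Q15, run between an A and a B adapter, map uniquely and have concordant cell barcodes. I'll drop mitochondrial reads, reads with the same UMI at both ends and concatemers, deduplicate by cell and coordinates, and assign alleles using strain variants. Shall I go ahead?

Your library design and filters fit together well. Requiring an A and a B adapter excludes fragments with matching adapters, but those amplify poorly anyway, and that loss is normal for Nextera. Dropping reads with the same UMI at both ends should also be harmless. The two primers carry independent random sequences, so a true fragment would match by chance only about once in 17 million. Fresh UMIs can be introduced during successive PCR cycles, which would inflate UMI-based counts, but you aren't counting that way. Species mixing, barcode concordance and concatemer removal reasonably cover doublets and chimeras.

Coordinate deduplication comes from short-read sequencing, where copies of one molecule align with identical ends and independent molecules rarely do. The second condition should still hold within a cell, even a polyploid hepatocyte. The first is less secure with nanopore reads. Requiring both adapters ensures complete fragments, but errors near the junctions can shift trimming and alignment by a few bases. Some PCR copies would probably survive as separate molecules, overstating your confidence in an allelic imbalance.

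At Q15, errors are around 3 percent or less, and only a fraction turn one strain's base into the other's, so random miscalls should only slightly dilute real effects. Mapping to a single strain's reference is a more directional risk. Reads from the other strain carry extra mismatches and may fail your unique-mapping filter more often, identically in all three animals. You don't specify the reference, so you may already have this covered.

Yes, go ahead with the bench work and filters unchanged. In the analysis, align to a reference with the strain SNPs masked, and treat reads from the same cell as duplicates when both ends agree within about five bases.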